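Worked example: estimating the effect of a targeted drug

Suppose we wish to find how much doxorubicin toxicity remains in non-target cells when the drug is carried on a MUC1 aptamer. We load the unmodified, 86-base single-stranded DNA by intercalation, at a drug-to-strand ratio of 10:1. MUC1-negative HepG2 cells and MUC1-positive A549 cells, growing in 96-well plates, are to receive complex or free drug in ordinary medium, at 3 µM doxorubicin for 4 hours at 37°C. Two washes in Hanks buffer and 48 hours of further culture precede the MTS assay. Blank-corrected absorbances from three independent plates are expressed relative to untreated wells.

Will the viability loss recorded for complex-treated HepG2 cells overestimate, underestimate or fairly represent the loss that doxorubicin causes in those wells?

The recorded loss would exceed that caused by doxorubicin if something else in the treatment harmed the cells. The first candidate is the DNA. At 10:1 loading, 3 µM drug brings 0.3 µM aptamer, roughly 8 µg/ml. Certain G-rich or phosphorothioate oligonucleotides inhibit growth, but usually at micromolar concentrations over prolonged exposure. Unmodified DNA, applied for four hours without a transfection agent to cells lacking its target, is poorly taken up and readily degraded. Its contribution should be negligible, as an aptamer-only well could confirm.

Serum nucleases and dilution may release drug from the complex, and ten molecules per strand may not all be tightly held. This could substantially increase HepG2 toxicity and erode selectivity. However, released drug is still doxorubicin acting in those wells, so the loss is correctly attributed to it.

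The remaining concern is distortion during washing and reading. Doxorubicin absorbs near 490 nm, as does the MTS formazan, and could therefore mask some loss. Even the full 3 µM would contribute only roughly 0.01 absorbance units in a well, and the two washes remove most of that. Hanks buffer is benign over a brief rinse, and ordinary washing losses cancel against identically handled untreated wells.

The recorded loss should therefore fairly represent the loss that doxorubicin causes in the complex-treated HepG2 wells, understood in the usual MTS sense of reduced metabolically active cell mass. Comparison with the free-drug wells then shows how much non-target toxicity remains under these conditions.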